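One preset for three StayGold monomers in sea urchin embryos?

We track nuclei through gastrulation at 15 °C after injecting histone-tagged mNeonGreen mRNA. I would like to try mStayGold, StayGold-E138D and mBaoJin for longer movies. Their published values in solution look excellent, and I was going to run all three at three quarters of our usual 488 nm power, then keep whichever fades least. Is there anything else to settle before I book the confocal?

**Best answer:** That shortcut could underexpose all three and then crown a dim protein because it faded slowly under too little light to track nuclei.

Values in solution say nothing about how much protein folds, matures and survives in an embryo. Even after a prudent discount, they can leave your power twofold too low. For membrane-targeted, codon-optimised mRNA in day-old zebrafish, expect mStayGold to be on a par with mNeonGreen at 488 nm, E138D to give about half, and mBaoJin to fall below mNeonGreen too. They earn their place by resisting bleaching. Those figures rest on one imaging system, and your species, fusion and temperature could change the order, so give each protein its own calibration.

1. Build all four green constructs with the same histone tag and codon optimisation.
2. Inject each into zygotes together with histone-tagged mScarlet3 mRNA, which corrects for uneven delivery. Zebrafish take about 40 pg of each, but your eggs are much smaller, so use equal amounts within your usual tolerated dose.
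3. Raise them at 15 °C and image roughly 20 gastrulae per construct, three fields apiece, without changing settings.
4. Remove the laser-off background from both channels and divide mean green by mean red. Average the fields to get one value per embryo, then run Kruskal–Wallis and Dunn's tests.
5. Work out B = candidate mean ratio / mNeonGreen mean ratio, taking B = 1 if you cannot distinguish them. Below saturation, **required power = usual power / B**. A B of 0.5 means doubling it.
6. Make sure raw intensity and nuclear detection are back to normal at that power.
7. Only then test fading. Collect several hundred frames in triplicate at several powers, normalise each trace to its start, and compare traces with matching initial signal. Note the power after the objective and the scanned area, because zooming to a quarter of the area quadruples average irradiance.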